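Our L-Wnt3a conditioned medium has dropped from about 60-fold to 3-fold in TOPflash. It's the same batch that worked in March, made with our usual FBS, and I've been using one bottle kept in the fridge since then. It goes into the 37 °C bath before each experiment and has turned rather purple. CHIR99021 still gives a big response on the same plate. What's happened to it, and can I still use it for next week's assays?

The Wnt3a has most likely lost activity through months in the fridge and repeated warming, and I wouldn't use this bottle next week. Wnt3a aggregates and inactivates at 37 °C, and the purple colour means that CO2 has escaped and the medium is alkaline. Correcting the pH won't restore the protein. Your CHIR response shows that the reporter works, although it bypasses the receptors.

1. If you have frozen or unopened March stock, test it beside this bottle at 10, 25 and 50%. A good response confirms a storage problem.
2. Otherwise, start a batch today. Split L-Wnt3a cells 1:10 into medium with 10% FBS and no G418, collect after four days, refeed and collect three days later. Pool, spin, filter at 0.22 µm and test.
3. If time is short, borrow active medium or use recombinant Wnt3a at about 100 ng/mL. CHIR will do only if you are studying events at or below GSK3.
4. If fresh Wnt also fails, thaw earlier passage reporter cells, since yours may have lost receptor responsiveness.

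Keep the next batch in single-use aliquots at −80 °C, with a full, tightly capped working tube at 4 °C for a couple of weeks. Warm only what you need, and save some aliquots as a reference for future batches.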